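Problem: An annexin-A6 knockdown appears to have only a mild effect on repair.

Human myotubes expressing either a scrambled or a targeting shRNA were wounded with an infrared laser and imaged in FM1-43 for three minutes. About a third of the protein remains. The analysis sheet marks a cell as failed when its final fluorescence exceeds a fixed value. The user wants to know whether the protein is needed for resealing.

After partial knockdown, a few minutes of dye entry often cannot show whether a myotube will recover. Around half the traces may creep upward or settle very high, probably because residual protein varies among cells. A fixed cutoff conceals this uncertainty and can pass cells that later die. Make presence at one hour the main readout.

1. Check fusion. If depleted myoblasts fuse poorly, deliver the shRNA about eight hours after switching to differentiation medium. Measure depletion in myotubes by immunofluorescence, because lysates include unfused cells.
2. Use cultures grown on gridded glass. Photograph each field, note its code, and number the targets and several neighbors that you will leave unwounded.
3. In 2 mM calcium, wound about one square micrometer of each target at a dose that most controls survive.
4. Image every one to two seconds for a few minutes. Controls should level off near 80 seconds. Using controls with and without calcium to set boundaries, label low plateaus repaired, large continuing rises unrepaired, and everything else undetermined.
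5. One hour after wounding, photograph the same fields and mark every numbered cell attached or missing. Never discard a missing cell, because its absence is the result.
6. Calculate the loss fraction as missing wounded cells divided by all wounded cells. Compare knockdown with scrambled cultures using about 100 cells per condition over five independent experiments, and report the three dye categories too.

Detachment only stands in for death, and findings vary between laboratories, so validate it in your cultures. Unwounded neighbors should remain in both groups, attached cells should pass a viability test, and clearly unrepaired traces should predict loss. Confirm specificity with another shRNA or a rescue.

Do not use this endpoint if knockdown weakens adhesion or dead cells stay attached. It also cannot detect repair that is slow but successful.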